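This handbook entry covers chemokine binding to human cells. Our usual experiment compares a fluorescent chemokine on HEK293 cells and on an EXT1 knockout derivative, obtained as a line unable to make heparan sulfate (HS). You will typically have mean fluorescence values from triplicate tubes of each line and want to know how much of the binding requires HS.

1. Stain both lines with anti-HS antibody 10E4 at the passage you assay. This step matters most, because HS-producing cells can take over a low-passage mutant culture within weeks, and triplicates merely repeat the error. How often this happens is unknown, so check your own stock. Rest trypsinised cells in medium for an hour first, and include viability dye and a secondary-only control.
2. Inspect the flow histograms and estimate the knockout's positive fraction, f. The difference in means shrinks to (1 − f) of its true size, so a half-positive culture hides half the effect.
3. Subclone mixed cultures at 0.5–1 cell per well, confirm single colonies microscopically, and stain about twenty. Keep a negative clone and a positive sibling as a matched pair.
4. Freeze early and restain with experiments, since stability needs verifying.
5. Bind chemokine on ice to limit uptake. Subtract each clone's unstained median, then subtract negative from positive.
6. Accept equal binding as HS independence only with a uniformly negative knockout, a positive parent and background excluded. Otherwise, record it as inconclusive.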